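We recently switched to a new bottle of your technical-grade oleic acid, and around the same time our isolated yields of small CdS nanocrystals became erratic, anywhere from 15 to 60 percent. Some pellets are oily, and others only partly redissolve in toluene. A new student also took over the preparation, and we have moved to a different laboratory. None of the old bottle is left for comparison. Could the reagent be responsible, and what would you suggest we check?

The reagent could contribute, but the workup is the likelier cause. Technical oleic acid is typically about 90 percent pure and varies between lots, yet one bottle should give a consistent shift rather than yields scattered from 15 to 60 percent.

Oily pellets usually mean retained reaction solvent or oleic acid, so dilute the crude with an equal volume of toluene before adding antisolvent gradually. Partial redissolution suggests ligand loss from excess alcohol or hard drying, or coprecipitated cadmium oleate. Try two washes with ethyl acetate or acetone and redissolve while damp. If a drop of oleic acid rescues the residue, ligand loss is likely. Also match the old centrifuge's g force rather than its rpm, and note that a colder room encourages cadmium oleate to separate.

The quickest test is to split one crude batch and have the student and an experienced colleague each work up two portions. Compare recovery by absorbance, since oil inflates weights. If the crude spectra themselves vary between batches, check the temperature probe, vacuum and degassing, and that the cadmium precursor dissolves completely.

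If the problem persists, run parallel syntheses with this bottle and another lot or 99 percent material. Thaw and mix the bottle fully first, because partial freezing separates its components. Should the trouble follow the bottle, send us the lot number and your results so we can investigate.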